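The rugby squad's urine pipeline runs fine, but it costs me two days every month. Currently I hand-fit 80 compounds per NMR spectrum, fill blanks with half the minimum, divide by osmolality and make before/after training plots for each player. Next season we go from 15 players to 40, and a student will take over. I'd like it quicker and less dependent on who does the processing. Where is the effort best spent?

Put the effort into automating the fitting, since that is where both the hours and the operator differences arise. At 40 players, your two days would become more than five.

Try batch fitting in your current software first, with a fixed library and shift windows. Otherwise, rDolphin and ASICS are free options, while Bruker's B.I.QUANT-UR is convenient if you use its IVDr platform. Compare against 30 to 50 spectra you have already fitted, including dilute and post-training samples. Accept compounds agreeing within about 15%, and hand-fit only the failures that influence your decisions.

Change the blank filling at the same time. Half the minimum divided by osmolality makes an undetected compound look higher in dilute urine, so hydration changes can appear as training effects. Keep those entries flagged as below the limit, plot them as open symbols at the limit divided by that sample's osmolality, and calculate no fold change when both are missing. Recheck old findings for frequently missing compounds.

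Fitted noise and compounds that do not dilute with the urine cause the same problem, so screen your list once. Drop compounds that are mostly unquantifiable in dilute samples. Plot the rest, raw, against osmolality on log axes, separately before and after training. A slope near one supports division, while clearly flat compounds should be dropped or reported undivided.

Then have one R or Python script read the concentrations and sample sheet, normalize, and produce every player's plots. Include a frozen pooled urine in each run to reveal drift.

For the handover, write a page of rules for manual corrections and have the student process ten old spectra blind. Any disagreements will show which rules need tightening.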